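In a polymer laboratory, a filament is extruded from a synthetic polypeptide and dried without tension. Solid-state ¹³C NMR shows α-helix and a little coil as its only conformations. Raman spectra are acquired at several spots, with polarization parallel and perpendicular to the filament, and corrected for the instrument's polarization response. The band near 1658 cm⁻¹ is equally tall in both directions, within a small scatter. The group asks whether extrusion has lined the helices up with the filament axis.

A hasty report would claim that equal heights prove complete disorder, when they can only show consistency with it. For this filament, that wording is all that needs care, as the origin of the signal shows.

An α-helix holds its carbonyl groups roughly along its axis, and its amide I scattering is strongest for light polarized that way. With P = (I∥ − I⊥)/(I∥ + I⊥), theory gives about +0.71 for perfect axial alignment. Helices pointing equally in all directions favor neither polarization and give zero.

Axial helices could also give zero if an overlapping population had the opposite sign. This can happen in silks containing 3₁-helices, whose ideal value is about −0.73. If those supply a share s of the intensity, full alignment gives P = 0.71 − 1.44s, which disappears near one half. Such fibers can be called random only if the bands near 1266, 1241 and 1416 cm⁻¹ are isotropic as well.

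Here, NMR finds α-helix as the only helical form. Thus s is effectively zero, and the ordinary amide I analysis answers the question.

1. Keep the corrected spectra on their common intensity scale.
2. Fit amide I in each pair with matching positions, widths and Gaussian–Lorentzian shapes, separating the helix near 1658 cm⁻¹ from coil near 1640 cm⁻¹.
3. Calculate P from the helix heights at every spot, and see that the coil value is close to zero.
4. Average the values, taking the uncertainty from variation among spots and from refits with altered starting guesses.
5. Compare the mean with zero. Axial alignment would make it distinctly positive.

Provided the fitted heights agree as the raw ones do, report no detectable axial alignment, consistent with randomly oriented helices. As usual with two polarizations, this assumes symmetry around the filament and leaves certain tilted distributions undetected. No additional bands are needed for that conclusion.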